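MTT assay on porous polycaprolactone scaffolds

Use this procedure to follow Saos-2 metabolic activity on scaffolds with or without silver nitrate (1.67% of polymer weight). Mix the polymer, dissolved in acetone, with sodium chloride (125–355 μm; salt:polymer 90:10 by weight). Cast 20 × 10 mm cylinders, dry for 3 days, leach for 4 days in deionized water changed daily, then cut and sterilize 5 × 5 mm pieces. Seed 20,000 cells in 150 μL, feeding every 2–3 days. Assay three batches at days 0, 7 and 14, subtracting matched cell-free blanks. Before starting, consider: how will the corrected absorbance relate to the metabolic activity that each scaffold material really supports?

The plate reader sees dissolved formazan, whatever produced it, so first consider what a scaffold with no living cells would give. Much of your silver nitrate will become poorly soluble silver chloride on meeting the salt, so silver can survive leaching. Any metallic silver formed could add colour or promote MTT reduction, and shed particles could scatter light. These effects also occur without cells, however, so blanks aged and fed alongside the samples should bring a dead scaffold to about zero.

Blanks cannot correct for cell-made formazan that stays in the pores or sticks to the polymer. To distort the comparison, though, the two materials would have to retain substantially different fractions. They share the same polymer and porogen and differ by under 2% additive, so thorough solvent extraction should leave a modest, similar loss in both. Check that the pieces are no longer purple, and read the clear extract separately.

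Corrected absorbance should therefore track the total MTT-reducing activity on each material approximately proportionally, within the assay's linear range. A clearly lower value on silver scaffolds would most likely reflect fewer or less active cells. Move the pieces to fresh wells before adding MTT so that cells growing on the plastic are excluded.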